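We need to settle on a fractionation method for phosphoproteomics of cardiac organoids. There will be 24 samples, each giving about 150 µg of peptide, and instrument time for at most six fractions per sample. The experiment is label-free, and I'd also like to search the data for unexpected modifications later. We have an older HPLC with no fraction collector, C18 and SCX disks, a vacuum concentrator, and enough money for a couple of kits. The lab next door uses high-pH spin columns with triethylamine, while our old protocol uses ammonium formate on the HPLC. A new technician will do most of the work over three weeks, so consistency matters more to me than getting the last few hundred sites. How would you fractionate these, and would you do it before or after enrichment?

I'd enrich first, then make three high-pH fractions on C18 StageTips. That means 24 enrichments and no manual HPLC collection.

1. Enrich each desalted digest with a Fe-NTA kit.
2. Dry, redissolve in 0.1% TFA and load onto conditioned three-disk tips.
3. Elute with 2, 5, 8, 12, 20 and 50% acetonitrile in 10 mM ammonium formate, pH 10, combining steps 1+4, 2+5 and 3+6.
4. Add the flow-through to the first pool to keep hydrophilic phosphopeptides, then dry promptly.

Skip triethylamine, which can introduce acetaldehyde adducts (+26.016 Da) that would confuse your modification search.

Have the technician practise on pooled digest, then run randomised batches of eight plus a pooled QC. Compare against unfractionated DIA in that pilot, and choose single shots if their depth is adequate, since they're more consistent.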